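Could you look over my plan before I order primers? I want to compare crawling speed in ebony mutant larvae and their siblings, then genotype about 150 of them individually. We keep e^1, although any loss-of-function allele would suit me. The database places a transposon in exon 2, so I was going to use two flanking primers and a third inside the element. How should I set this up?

I would switch to e^11. That annotated insertion is an unreliable target, because e^1 homozygotes can still give the wild-type-sized band. Even if your third primer worked, they would then pass for heterozygotes. Experience differs between labs, so try the flanking pair on your dark adults, and drop the assay if that band appears.

In e^11, map the roughly 500 bp deletion and put primers outside it. An 850 bp wild-type product becomes about 350 bp, and known heterozygotes must show both. Ebony protein is undetectable in this allele, so don't let its raised mRNA put you off.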